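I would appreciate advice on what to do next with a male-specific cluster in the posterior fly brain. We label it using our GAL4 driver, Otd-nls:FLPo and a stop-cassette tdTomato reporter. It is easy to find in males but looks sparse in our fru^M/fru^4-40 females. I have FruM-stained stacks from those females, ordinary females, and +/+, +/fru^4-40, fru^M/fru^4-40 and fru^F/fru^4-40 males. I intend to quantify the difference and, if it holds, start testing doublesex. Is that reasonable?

A rushed conclusion can blame doublesex for a gap caused by the fru alleles themselves. That risk arises with fru^M/+ females, whose Tk-GAL4 neurons are incompletely specified even though the same single fru^M copy gives the full set over fru^4-40. It also arises when labeling relies on the hypomorphic fru^FLP knock-in. Your females already carry the deficiency, and your recombinase lies outside the locus. Neither concern applies, so go ahead with the stacks you have.

1. Code the files so that the scorer cannot see sex or genotype. Define the cluster by position and projections, using FruM staining as confirmation in genotypes that make the protein.

2. Count the cells in each hemibrain. Keep a tally of faint ones, because weaker driver expression in females could make surviving neurons look absent.

3. Compare the six groups by ANOVA followed by Tukey's test, averaging the two sides if you score both in one fly. The most informative contrast is between fru^M/fru^4-40 females and males, which share their fru alleles.

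4. Read the controls in the normal way. Agreement among +/+, +/fru^4-40 and fru^M/fru^4-40 males indicates that the alleles do not disturb the cluster. Ordinary females set the baseline, and fru^F/fru^4-40 males tell you whether FruM is necessary.

5. Trace the neurons, align them to a standard brain and compare the volumes of their principal branches. This shows whether the cells that females do have are male in shape.

6. If the deficit holds, report that male splicing of fru is insufficient to produce the full labeled cluster in females, and begin the doublesex experiments. P1 neurons offer a precedent for that dependence. Your counts would make doublesex a plausible contributor, and manipulating it directly will test the idea.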